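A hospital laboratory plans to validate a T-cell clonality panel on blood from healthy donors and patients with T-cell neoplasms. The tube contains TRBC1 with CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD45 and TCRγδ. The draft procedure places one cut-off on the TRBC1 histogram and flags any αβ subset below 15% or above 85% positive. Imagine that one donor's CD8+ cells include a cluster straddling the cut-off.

**1. Does that cluster show that the donor has a clone?**

No. Staining for TRBC1 alone commonly yields artefactual dim subsets among CD4+ and CD8+ cells, in benign as well as neoplastic specimens. Dimness establishes neither clonality nor isoform, and moving the cut-off merely forces ambiguous events into a percentage.

**2. How should the laboratory change its procedure?**

It should add anti-TRBC2 to the same tube and run a normal control, retitrating if the control separates poorly. Analysts should gate each suspect αβ subset without using either TRBC marker, collect at least 200 events, and divide TRBC2-positive by TRBC1-positive events. A ratio under 0.18 or over 5.7 indicates restriction. A polytypic subset should not be called a clone.

**3. What should be reported until the second antibody arrives?**

An expert may judge a population clonal if it is phenotypically distinct, independently gated and forms one dim peak throughout. Any other dim subset should be reported as indeterminate, with referral for dual staining, Vβ analysis or TCR gene rearrangement testing when clinically justified.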